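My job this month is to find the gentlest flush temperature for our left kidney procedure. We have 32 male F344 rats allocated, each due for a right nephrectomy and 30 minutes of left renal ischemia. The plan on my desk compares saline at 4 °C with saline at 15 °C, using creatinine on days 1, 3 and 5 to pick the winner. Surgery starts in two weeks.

I would probably be choosing between two similarly harmful options. Cold saline can leave worse, more persistent damage than 30 minutes of warm, blood-filled clamping, which is mild. Cooling pays off with a preservation solution: histidine-tryptophan-ketoglutarate injures less than saline, especially at 4 °C, so that becomes my default.

Since reports from other labs conflict, I will check this by testing both fluids at both temperatures, alongside sham, clamp-only and repair-only rats, with ischemia time matched. I will revisit the animal allocation before booking surgery.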